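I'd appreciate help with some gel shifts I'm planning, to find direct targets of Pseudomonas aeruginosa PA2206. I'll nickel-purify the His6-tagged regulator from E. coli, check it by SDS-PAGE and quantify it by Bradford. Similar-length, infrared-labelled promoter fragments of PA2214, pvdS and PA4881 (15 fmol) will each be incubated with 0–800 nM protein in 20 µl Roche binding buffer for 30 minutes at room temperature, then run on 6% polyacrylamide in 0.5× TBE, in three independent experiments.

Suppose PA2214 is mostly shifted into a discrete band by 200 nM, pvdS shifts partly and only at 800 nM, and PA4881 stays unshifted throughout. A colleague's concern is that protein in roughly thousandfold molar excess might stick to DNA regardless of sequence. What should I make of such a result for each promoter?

Your probe is at 0.75 nM, so 800 nM protein is indeed about a thousandfold excess. That is normal for gel shifts, where the fraction bound depends on protein concentration and affinity. Indiscriminate sticking would shift similar-length fragments about equally, yet PA4881 stays free at four times the concentration that shifts most of PA2214. That comparison answers your colleague's concern.

PA2214 is therefore bound specifically, with an apparent dissociation constant below roughly 200 nM, and is a strong candidate direct target. The pvdS promoter is bound much more weakly, making it a tentative target. PA4881 shows no binding under these conditions, so any regulation by PA2206 is probably indirect.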